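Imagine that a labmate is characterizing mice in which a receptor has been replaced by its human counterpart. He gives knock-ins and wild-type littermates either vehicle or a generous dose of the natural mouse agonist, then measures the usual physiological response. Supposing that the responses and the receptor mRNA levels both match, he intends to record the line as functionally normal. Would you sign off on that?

I would ask for one more experiment. A generous dose, even of the natural agonist, can conceal reduced sensitivity in a humanized receptor, and matching mRNA does not exclude it. He should find a low dose that gives a clear but partial response in littermates. He should then give both genotypes vehicle, that dose and five times as much, and test whether the genotype difference depends on dose. Weaker knock-in responses at the low dose alone indicate reduced sensitivity. If the partial responses agree, he can record normal sensitivity to that agonist.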